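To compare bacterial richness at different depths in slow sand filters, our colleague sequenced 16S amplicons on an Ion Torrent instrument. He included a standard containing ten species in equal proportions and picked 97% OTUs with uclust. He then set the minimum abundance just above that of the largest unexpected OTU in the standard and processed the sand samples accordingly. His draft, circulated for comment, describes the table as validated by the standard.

The standard was made to agree, so its agreement validates little. On any sequencer, ten abundant species can withstand a threshold that wipes out genuine rare inhabitants of sand.

He should restart gently, removing non-16S reads before clustering and discarding OTUs with under three reads overall. A floor of 0.005% of all reads is a reasonable first try. That convention comes from Illumina work and may not transfer exactly, so he should count survivors in each sand sample at several floors, blind to depth. Losing credible OTUs concentrated in a few samples is grounds for lowering it.

The unexpected OTUs are useful evidence. After confirming all ten species, he should examine the others for segments from different parents, matches to sand libraries, and this instrument's homopolymer errors. If they outnumber the true species several times over, he needs to investigate contamination and replace uclust, which can leave hundreds of artefacts. UPARSE, mothur or a denoiser configured for Ion Torrent should leave far fewer.

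I would accept a relative trend down the filter that persists across floors after rarefying.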